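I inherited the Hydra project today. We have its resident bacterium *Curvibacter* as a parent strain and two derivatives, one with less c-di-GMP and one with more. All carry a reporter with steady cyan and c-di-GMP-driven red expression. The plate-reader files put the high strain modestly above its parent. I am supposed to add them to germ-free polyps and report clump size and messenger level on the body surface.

What catches my eye is that the strain I expect to clump most will also make the most reporter. If that interferes with clumping, I could rank it last, then read its messenger level from cells behaving abnormally. Both answers would be spoiled. Outlining in cyan would not help, and a mild signal in a plate promises nothing about a polyp.

So I need GFP-only versions of all three, expressed constitutively, in their own polyps at the same dose and time point. Most animals will go there, since every reported size and count will come from them. Empty polyps stay in as zeros.

Then I will compare area, number and compactness between versions, beginning with the high strain. A matching parent clears only the parent. For strains that match, I can divide background-subtracted red by background-subtracted cyan. For any that do not, I will check which label is responsible using constitutive mCherry, withhold the on-animal level, and offer culture readings as indirect evidence.

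This reporter may be harmless. The effect is thinly documented and its cause untested, so I will let the polyps decide.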